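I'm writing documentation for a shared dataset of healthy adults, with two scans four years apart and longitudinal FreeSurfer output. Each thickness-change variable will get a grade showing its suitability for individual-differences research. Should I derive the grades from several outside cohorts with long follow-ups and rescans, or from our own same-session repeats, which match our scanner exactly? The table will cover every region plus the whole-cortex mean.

Your table puts an aggregate in competition with its own constituents, and one of your options scores them on repeatability alone. That contest favours aggregates. Their errors partly cancel, which a repeat measurement reveals, but so do real differences among their constituents' rates of change, which it cannot reveal.

Nobody's cortex ages appreciably during a session, so your repeats say nothing about how much people differ in thinning. Mean thickness would probably get a top grade, and users would trust its change scores too much. Scans from one session can also share errors, flattering the whole table.

Use the outside cohorts. For healthy adults, averaging over the cortex cuts true slope variance about as much, proportionally, as it cuts error. Expect the mean to land around the middle of your table or somewhat higher.

For every variable, get slope variance, S, in percent-per-year units, from similar people with at least four scans spanning more than four years. Get error variance, E, by halving the variance of percentage differences between scans taken days to weeks apart. With your interval, grade on S/(S + E/8). Recalculate with different sources for S and E, and publish broad grades with their ranges, since exact positions seldom carry over between datasets.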